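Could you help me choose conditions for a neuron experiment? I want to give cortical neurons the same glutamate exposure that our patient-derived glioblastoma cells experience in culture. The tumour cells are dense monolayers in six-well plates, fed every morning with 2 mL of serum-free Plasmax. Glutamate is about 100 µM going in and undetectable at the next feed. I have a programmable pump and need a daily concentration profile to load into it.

The natural choice is a straight ramp between your two readings, but that could give the neurons around eight times the intended exposure. Your second reading does not tell you when the glutamate disappeared. Glioblastoma cells grown this way can express the high-affinity transporter SLC1A2 and strip the medium within about 3 hours.

1. Draft the profile as a short pulse. Start at 100 µM, pass through roughly 30 to 60 µM at 1 hour, and hold near zero from hour 3 to hour 24. The 1-hour value is interpolated, and near zero means your assay's floor.
2. Test that draft before treating neurons, because reports from different groups disagree. Assay your tumour wells and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours.
3. Fit the early linear drop, allowing for cell-free changes. Divide the starting concentration by the hourly drop to estimate how long the pulse lasts.
4. Program the pump from the measured curve. Remeasure if your plating changes, since pulse length scales roughly with medium volume per cell.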